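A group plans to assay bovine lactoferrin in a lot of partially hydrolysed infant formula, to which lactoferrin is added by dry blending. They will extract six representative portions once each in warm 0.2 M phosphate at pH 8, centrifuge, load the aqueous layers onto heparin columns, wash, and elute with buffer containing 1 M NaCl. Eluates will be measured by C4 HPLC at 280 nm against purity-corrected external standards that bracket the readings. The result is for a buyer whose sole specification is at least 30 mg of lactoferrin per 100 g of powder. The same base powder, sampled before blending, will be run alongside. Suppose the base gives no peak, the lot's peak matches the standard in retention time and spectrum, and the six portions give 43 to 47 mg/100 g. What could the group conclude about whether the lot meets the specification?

The specification is a minimum, so the direction of any error matters. The lowest portion is 13 mg/100 g above the limit, and the method would have to overstate the content by about half for readings near 45 to come from a failing lot. Dry blending can leave rich and poor pockets, but six representative portions spanning only 4 mg/100 g make a lucky sample an implausible explanation.

Recovery is unmeasured. A single extraction may leave protein in the fat or pellet, warming may unfold some, and the phosphate contributes enough ionic strength to weaken binding to heparin. Basic peptides from the hydrolysate could also compete for the column. Each of these would lose lactoferrin, however, and external standards make no correction for such losses. The true content would then be higher than reported.

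Could something else be counted as lactoferrin? A hydrolysate contains many peptides that absorb at 280 nm, and protein spectra are too alike for a spectral match to exclude them. The stronger evidence is that the same base, taken through the same procedure, gives no peak. That also clears the reagents and anything shed by the heparin column. The salt in the eluate passes through C4 well ahead of the protein, and lactoferrin blended in dry was never exposed to the hydrolysis step.

Calibration is the remaining route to a high result. Purity correction and bracketing deal with the usual faults. Bound iron does raise lactoferrin's absorbance at 280 nm, so an ingredient richer in iron than the standard could read high. Yet even the extreme difference is only roughly a quarter, which would leave the lowest portion near 34, and the acidic mobile phases usual for C4 tend to release the iron anyway.

A recovery study would improve the estimate of the exact content, but there is no realistic prospect of it changing the buyer's decision. The group could conclude with high confidence, from the assay as planned, that the lot meets the specification.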